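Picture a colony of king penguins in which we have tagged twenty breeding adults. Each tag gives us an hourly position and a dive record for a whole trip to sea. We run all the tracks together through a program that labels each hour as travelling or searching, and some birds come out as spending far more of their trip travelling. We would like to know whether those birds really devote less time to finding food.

They may just search more widely. A pooled hidden Markov model with one search state has nowhere to put loose meandering around a patch, so it calls some of that transit. Wide searchers lose much of their search time, while tight searchers lose almost none. No single correction repairs that.

So, before comparing birds, compare models. Fix non-diving and unreliable hours as known states. Then fit pooled models with two and three movement states, using gamma steps, zero-mean wrapped Cauchy turns and about 25 random starts. As steps lengthen and straighten, call the three states focused search, broad search and transit.

Now map both results. Keep the third state if it takes over the winding stretches and leaves transit fast and direct. If it forms no coherent pattern, stay with two. BIC alone cannot decide, because it tends to favour extra states. Check also whether birds enter and leave focused search through broad search.

Finally, report each penguin's focused, broad and total search, and see whether the differences survive. Until feeding is confirmed, all of this is putative foraging.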